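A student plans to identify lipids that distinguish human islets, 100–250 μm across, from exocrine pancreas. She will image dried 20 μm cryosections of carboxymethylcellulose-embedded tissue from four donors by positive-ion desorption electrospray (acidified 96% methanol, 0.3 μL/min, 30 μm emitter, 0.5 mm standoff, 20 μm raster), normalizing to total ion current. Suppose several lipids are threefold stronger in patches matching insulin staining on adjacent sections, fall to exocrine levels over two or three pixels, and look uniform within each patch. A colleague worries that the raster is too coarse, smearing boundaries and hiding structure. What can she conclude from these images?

Let's draw an islet and lay the grid over it. At 20 μm per step, we get about five to twelve pixels across its full diameter, and fewer where the section grazes it. For the raster to hide islets, the step would have to approach their size, and we are well short of that.

Now we sketch the edge. The signal falls over 40–60 μm, whereas sampling alone would spread a sharp boundary over about one pixel. The extra width probably comes from the spray footprint and movement of dissolved lipid, perhaps with some real mixing of tissue through the section. A finer raster would mostly sample the same blur more often. That blur does limit what uniformity means, because cells roughly 10 μm across are averaged together.

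Could normalization create the patches? Total ion current would have to be about threefold lower over islets, which would lift all otherwise unchanged peaks together. That is an unlikely explanation for a selected handful of lipids, and we can check it in the raw images she already has.

So she can conclude that these lipid signals are relatively enriched in islets and distinguish them from exocrine pancreas, and the raster is adequate for that purpose. We would report a threefold signal difference, which need not equal the concentration difference, and describe the islets as uniform at an effective resolution of roughly 40–60 μm. Differences between individual endocrine cells remain unresolved, but her question does not depend on them.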